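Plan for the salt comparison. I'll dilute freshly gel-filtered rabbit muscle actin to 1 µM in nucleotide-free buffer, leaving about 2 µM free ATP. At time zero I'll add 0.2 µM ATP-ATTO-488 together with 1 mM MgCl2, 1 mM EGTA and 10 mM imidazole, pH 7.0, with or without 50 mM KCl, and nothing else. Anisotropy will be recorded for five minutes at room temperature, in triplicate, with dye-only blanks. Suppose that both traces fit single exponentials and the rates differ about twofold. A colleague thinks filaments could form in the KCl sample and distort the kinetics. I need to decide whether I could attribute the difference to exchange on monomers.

The analogue starts free and gains anisotropy when it replaces ATP released by actin. Once bound, it could be carried into filaments, raising its anisotropy further and stopping exchange. That is possible in principle, because 1 µM exceeds the critical concentration of roughly 0.1 µM in KCl and magnesium.

Filaments must first nucleate, however, and nucleation depends steeply on concentration. Gel filtration removes seeds, nothing added supplies them, and unseeded assembly at 1 µM takes roughly tens of minutes to hours. A twofold distortion would require substantial polymer early in the trace, whereas a few percent at most is likely by five minutes. The single exponentials are consistent with this.

Actin could also be lost by unfolding while nucleotide-free, but micromolar ATP refills the site quickly, keeping that loss small. Replacement of any bound calcium by magnesium begins at mixing in both samples, so it is part of the conditions being compared.

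The twofold difference can therefore be attributed to the effect of KCl on nucleotide exchange on monomers. The values should be reported as observed exchange rates in this Mg/EGTA buffer, since labelled and unlabelled ATP compete. No redesign is needed.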